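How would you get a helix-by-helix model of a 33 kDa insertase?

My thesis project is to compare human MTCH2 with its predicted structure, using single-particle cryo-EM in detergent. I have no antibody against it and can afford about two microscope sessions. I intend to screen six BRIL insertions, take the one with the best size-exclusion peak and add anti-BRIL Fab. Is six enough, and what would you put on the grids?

Best answer: Give MTCH2 the nanobody-binding loop of its relative UCP1, and attach your extra mass there. In MTCH2, even a carefully designed BRIL fusion gives well-defined BRIL beside a target too poorly resolved to model. The loop graft with an enlarged nanobody gives roughly 3–4 Å maps that you can build into.

Extra mass helps alignment most when it is rigidly attached, and a tidy size-exclusion peak does not measure rigidity. The likely difference is that BRIL shifts against MTCH2 while the nanobody grips more firmly, though the graft and binder could instead steady the protein itself. The procedure works in either case.

1. Swap MTCH2 residues 203–222 for UCP1 residues 198–218. Include L199V, A200Y and T226A, which belong to the working construct although their necessity is unsettled. This chimera expresses stably, inserts substrates and purifies monodisperse.
2. Prepare the UCP1 nanobody pMb65 with its first three residues removed and with V5R, A17P, P27A, K89E, Q123K and Q126P. These changes let it bind NabFab, a universal anti-nanobody Fab. You also need purified NabFab and an anti-Fab nanobody.
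3. Solubilize the chimera in 2% undecyl maltoside, then purify it in 0.07%.
4. Combine chimera, adapted pMb65, NabFab and anti-Fab nanobody at a molar ratio of 1:1.5:2:2.5, and leave them overnight at 4°C.
5. Isolate the complex by size exclusion and freeze grids at 3.4–5.9 mg/ml.
6. Finish your processing with global CTF refinement, reference-based motion correction, nonuniform refinement and local refinement with a mask on MTCH2.

You give up one native loop, so leave that stretch out of your comparison with the prediction. Drop the six insertions, order the chimera and the adapted nanobody, and use both sessions on the four-component complex.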